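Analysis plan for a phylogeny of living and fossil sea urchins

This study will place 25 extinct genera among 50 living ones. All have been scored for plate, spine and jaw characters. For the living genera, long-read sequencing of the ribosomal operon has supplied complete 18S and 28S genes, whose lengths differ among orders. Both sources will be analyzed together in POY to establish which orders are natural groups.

Nucleotide homology will be settled before searching wherever structure permits. Wholly unaligned genes could be fitted to the skeletal tree, even at equal costs, and would then appear to confirm it.

1. Sequences will be aligned to secondary-structure templates within orders and then across them, with stems verified by compensatory changes.

2. Confident regions, probably most sites, will be loaded as prealigned, with gaps as a fifth state.

3. Each ambiguous region will form one unaligned fragment. Variable stem tips will be merged with their terminal loops.

4. Non-homologous helices will occupy separate fragments. Helix presence will count as one character, and nucleotides of helices without counterparts will be excluded.

5. All partitions will be searched together under equal costs, with morphology weighted one, and Bremer support will be reported.

We will also analyze fixed sites, all molecules and morphology separately, and repeat the combined search unconstrained, watching for strong molecular clades that vanish. Shorter unconstrained trees will earn no preference, because freer alignment lowers cost. These checks matter because the procedure's limited evidence concerns stability, and any structural errors become fixed.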